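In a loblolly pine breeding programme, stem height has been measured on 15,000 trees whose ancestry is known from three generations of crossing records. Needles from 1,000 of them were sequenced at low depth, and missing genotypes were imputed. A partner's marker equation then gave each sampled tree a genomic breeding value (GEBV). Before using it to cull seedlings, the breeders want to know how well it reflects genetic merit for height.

Each tree inherits alleles from its parents, and its GEBV is a weighted sum of the alleles we believe it carries. With perfect calls and parentage, that sum follows the pedigree relationship matrix A. Miscalls, imputation errors and stray pollen add a part that does not. Hence:

GEBV = mean + g + ε

height = fixed effects + a + e

Here g and a are additive effects with covariance G ⊗ A, where G is unstructured. The accuracy sought is

r = cov(a,g)/√[var(a) × var(g)].

Define GEBV heritability as h² = var(g)/[var(g) + var(ε)]. Imposing var(ε) = 0 makes the genetic term absorb independent noise, so its variance grows to roughly var(g)/h². Substitution gives

r(constrained) ≈ r × √h².

Thus h² = 0.5 loses about 30%. Furthermore, an unrecorded father affects both GEBV and height, which can make cov(ε,e) positive. Omitting that term pushes it into the numerator and inflates r. Both var(ε) and cov(ε,e) must therefore be estimated, which leads to this procedure.

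1. Discard records used in training, but keep ungenotyped relatives and all three generations.
2. Fit the first model alone for each equation. Investigate parentage, labels and imputation when h² is clearly under one.
3. Fit both models jointly by REML, freeing both residual variances and their covariance. Omit that covariance only if no tree has both observations.
4. Initialise with univariate variances and small covariances, placing at least 5% of GEBV variance in ε. Impose only positive definiteness. The maternal terms used for livestock weights are normally unnecessary here.
5. Report r and h² with standard errors.

Should var(ε) converge to zero, fix it near zero and remove the residual covariance. Otherwise retain the free model. These biases are derived rather than demonstrated, so check their size with a constrained run. Free residuals cannot rescue poor genotypes or an unsuitable equation.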